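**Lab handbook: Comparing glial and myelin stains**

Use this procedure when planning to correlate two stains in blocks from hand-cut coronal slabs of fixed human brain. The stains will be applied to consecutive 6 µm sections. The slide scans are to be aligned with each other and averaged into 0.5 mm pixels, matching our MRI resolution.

1. Confirm the section order. Consecutive sections differ in depth by far less than a voxel. Through-plane fitting is needed for matching hand-cut slab faces to pre-dissection MRI, where they generally follow curved surfaces, but this pair shares effectively one surface.
2. Mask background, folds and tears, because they supply false features.
3. Fit a 2D affine transformation and then a smooth in-plane warp, because mounting shifts and stretches each section differently.
4. Overlay tissue boundaries to catch failed fits. Once they agree, accept the in-plane registration and compare the stains.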